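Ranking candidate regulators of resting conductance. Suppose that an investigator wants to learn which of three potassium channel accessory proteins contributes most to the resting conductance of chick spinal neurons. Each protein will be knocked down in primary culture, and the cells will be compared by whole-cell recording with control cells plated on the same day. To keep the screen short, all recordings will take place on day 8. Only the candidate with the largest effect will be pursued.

Day 8 has been chosen for speed, with no evidence that the neurons have reached a steady electrical state. Such a choice can hide much of an effect. In mouse cerebellar granule cultures, DPP6 knockdown alters resting conductance considerably more at two weeks than at 8–10 days. The younger cells may be electrically immature, or they may have had less time to lose the protein. Same-day controls give a fair comparison at the early age but do not predict the later magnitude.

Chick neurons and other targets could follow quite different courses, so the timing should be tested for each candidate. From one preparation, grow sister cultures and record about ten control cells and ten cells per knockdown at days 8–10. Repeat at days 14–18. Compare each knockdown's distance from control across the two ages, and check whether control conductance has changed.

An early screen is justified only when both the distances and the controls are stable. If a distance widens or the baseline moves, the investigator should try ranking all three candidates at days 14–18.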